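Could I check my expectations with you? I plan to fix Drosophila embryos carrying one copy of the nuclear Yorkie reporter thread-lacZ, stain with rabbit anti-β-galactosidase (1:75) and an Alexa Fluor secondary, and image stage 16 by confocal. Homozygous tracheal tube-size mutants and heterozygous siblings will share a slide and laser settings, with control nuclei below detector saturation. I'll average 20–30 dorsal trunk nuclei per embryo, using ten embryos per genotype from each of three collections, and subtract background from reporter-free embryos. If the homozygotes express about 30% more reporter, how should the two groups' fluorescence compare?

Indirect immunofluorescence gives a signal roughly proportional to antigen, provided antibody is in excess and the detector isn't saturated. Could the staining flatten a modest difference? That would require antibody depletion or severely crowded epitopes, and neither is likely with one reporter copy and antibody at 1:75, especially over just a 1.3-fold range. Both genotypes share the slide and settings, and you're subtracting the background that would otherwise dilute the ratio.

So I'd expect homozygous nuclei to average roughly 30% brighter. Individual embryos will overlap, but thirty per genotype should resolve that shift with typical staining variability. Compare embryo means within each collection.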